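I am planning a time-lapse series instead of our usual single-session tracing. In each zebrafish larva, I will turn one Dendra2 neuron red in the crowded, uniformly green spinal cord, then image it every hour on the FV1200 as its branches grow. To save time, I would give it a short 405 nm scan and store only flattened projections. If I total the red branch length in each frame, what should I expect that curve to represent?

It could represent several neurons. The 405 nm scan can mark cells above and below mine, and flattening would hide them while adding their branches to my total.

Simultaneous 473 nm at 2–4 µW and 635 nm at 1–2 mW can mark just one neuron here. With the 60x NA 1.30 silicone lens, that zone is roughly a third as thick in shallow gel, but broadens deeper down, so I will mount shallowly. I will match both methods to equal, unsaturated redness in a spare larva and view them from the side. If only the two-color scan leaves neighbors clean, the series will use it.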